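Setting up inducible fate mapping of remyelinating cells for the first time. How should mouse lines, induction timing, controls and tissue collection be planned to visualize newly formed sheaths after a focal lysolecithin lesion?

Use the Rivers Pdgfra-CreERT2 line with Tau-mGFP, which reveals some OPCs plus new oligodendrocytes and their sheaths. Check provenance, since with this reporter the more efficient Kang Pdgfra-CreER line can give widespread GFP that hides individual cells, even after one tamoxifen dose. The mT/mG reporter is better if you need fuller OPC labeling. Before breeding cohorts, confirm resolvable cells by GFP and PDGFRα staining 7 and 30 days after induction.

At eight to ten weeks, give tamoxifen at 100 mg/kg intraperitoneally for five days. Allow two weeks for clearance, then inject 1 µL of 1% lysolecithin slowly into the corpus callosum.

Start with six mice per group and time point. Include saline injections, Cre-negative mice, separately housed oil-treated controls, and brains collected on lesion day to measure sheaths already labeled.

Perfuse with 4% paraformaldehyde at 5, 14 and 28 days to capture demyelination, active repair and late repair. Cut 30 to 50 µm sections and stain for GFP, MBP and Caspr. Locate lesions by their dense nuclei, because repaired myelin hides the borders.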